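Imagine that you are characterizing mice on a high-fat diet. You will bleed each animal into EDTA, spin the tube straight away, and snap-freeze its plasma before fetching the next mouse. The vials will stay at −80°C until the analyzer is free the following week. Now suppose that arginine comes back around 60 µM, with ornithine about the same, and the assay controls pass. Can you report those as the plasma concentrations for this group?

These numbers come from the mouse's blood, together with whatever happens to it before analysis. You worry when whole mouse blood has sat on ice for a couple of hours, since some such samples show arginine under 20 µM and ornithine over 150. But look at our tubes. Each is separated and frozen immediately, and the week is spent as frozen plasma, which is normal storage. Modestly low arginine with roughly equal ornithine does occur in promptly handled plasma from fat-fed mice. So go ahead and report the values as measured.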